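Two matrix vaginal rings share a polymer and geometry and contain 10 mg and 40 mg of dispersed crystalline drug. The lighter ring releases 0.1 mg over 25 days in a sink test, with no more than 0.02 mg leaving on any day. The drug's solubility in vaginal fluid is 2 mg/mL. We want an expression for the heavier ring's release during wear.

Loading stops mattering when drug saturates the vaginal fluid and removal limits release. Here, even the largest daily output in 0.5 mL reaches only 2% of saturation, so matrix diffusion governs.

Dissolving crystals leave a depleted layer of thickness h. For loading L, released mass Q is proportional to Lh. Fick's law makes dQ/dt proportional to 1/h, and hence to L/Q. Integration gives Q² ∝ Lt, so Q₂ = Q₁√(L₂/L₁). Quadrupling the loading therefore doubles predicted release, to 0.2 mg over 25 days.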